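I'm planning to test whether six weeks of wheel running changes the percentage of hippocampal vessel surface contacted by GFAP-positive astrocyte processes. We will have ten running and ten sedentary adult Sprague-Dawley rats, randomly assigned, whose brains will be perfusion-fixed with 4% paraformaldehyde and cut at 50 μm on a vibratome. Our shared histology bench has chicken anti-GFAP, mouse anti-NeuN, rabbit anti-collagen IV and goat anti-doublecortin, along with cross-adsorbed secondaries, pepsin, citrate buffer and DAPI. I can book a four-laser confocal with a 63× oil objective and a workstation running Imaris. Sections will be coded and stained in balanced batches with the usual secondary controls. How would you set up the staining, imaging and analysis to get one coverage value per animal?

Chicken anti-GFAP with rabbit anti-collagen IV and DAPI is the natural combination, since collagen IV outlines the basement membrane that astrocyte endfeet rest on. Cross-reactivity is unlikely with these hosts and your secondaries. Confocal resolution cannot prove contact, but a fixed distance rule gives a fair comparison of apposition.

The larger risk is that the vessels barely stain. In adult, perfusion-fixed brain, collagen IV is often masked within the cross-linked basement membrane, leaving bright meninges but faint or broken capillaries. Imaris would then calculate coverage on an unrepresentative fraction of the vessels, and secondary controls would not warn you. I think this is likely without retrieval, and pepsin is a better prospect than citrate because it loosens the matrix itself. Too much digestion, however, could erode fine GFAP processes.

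Before relying on digestion, I should ask whether a vessel's chance of staining could depend on the very wrapping being measured. If so, crisp capillaries could still be a biased sample. Logic cannot settle this, but experiments in rat brain have found that thickly GFAP-covered stretches often stay faint or blank for collagen IV after pepsin. The observations are sparse and the cause is untested. Still, losing those stretches would understate coverage and could hide an effect of running.

I would therefore outline vessels independently, with a cold-perfused fluorescent dextran–acrylamide cast. Pilot it in spare running and sedentary rats, checking that it continues through GFAP-dense segments and that GFAP staining matches conventionally fixed tissue. Once it passes, stain six evenly spaced sections per rat for GFAP and DAPI, and sample CA1, CA3 and dentate gyrus systematically at 63×. Segment vessels from the cast alone, and set one contact distance from its offset to clearly apposed processes. Report each animal's contacted area as a percentage of its total vessel surface.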